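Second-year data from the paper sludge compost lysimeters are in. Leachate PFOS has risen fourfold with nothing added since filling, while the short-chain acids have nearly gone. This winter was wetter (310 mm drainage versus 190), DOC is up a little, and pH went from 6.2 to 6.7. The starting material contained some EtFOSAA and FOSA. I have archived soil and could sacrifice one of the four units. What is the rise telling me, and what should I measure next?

My best bet is delayed breakthrough of the original PFOS, plus formation from EtFOSAA and FOSA. Short chains leaving first fits either process, so leachate alone can't separate them. Wetter soil, higher pH and DOC probably add some mobility. If the fourfold rise is in mass, drainage explains a factor of 1.6, leaving about 2.5 in concentration.

If the units have a drained sand underlayer, its air-water interfaces also hold PFOS. Each centimetre can delay breakthrough by roughly 65 mm of drainage, though this is uncertain severalfold, so after your 500 mm, PFOS might only now be emerging from a 5 to 8 cm bed.

1. Plot flow-weighted concentrations against cumulative drainage. A smooth rise suggests breakthrough or formation, while storm spikes suggest flushing.
2. Analyse archived soil alongside narrow, depth-sectioned cores, including any underlayer with its pore water, plugging the holes afterwards. Measure PFOS, FOSA, FOSAA, EtFOSAA, EtFOSE and the SAmPAP esters, paper treatment chemicals that could be a much larger reservoir.
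3. Build a molar balance. If PFOS in soil, underlayer and leachate exceeds the starting amount beyond sampling error, it has formed. An unchanged total that has moved downwards indicates transport. Count PFOS in the underlayer as leached from the soil.
4. If that is ambiguous, incubate moist material for three to six months against sterilised controls, and run batch desorption at pH 6.2 and 6.7.

A TOP assay helps size the precursor pool, but converts these compounds mainly to PFOA rather than PFOS.

Keep all four units for a third winter, sacrificing one only if the cores can't reach an underlayer or are too variable to close the balance.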